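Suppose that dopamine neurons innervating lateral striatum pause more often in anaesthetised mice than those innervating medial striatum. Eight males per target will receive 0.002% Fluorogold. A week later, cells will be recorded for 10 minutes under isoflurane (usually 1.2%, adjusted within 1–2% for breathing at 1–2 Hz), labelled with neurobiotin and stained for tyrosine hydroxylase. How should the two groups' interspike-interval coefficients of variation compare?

The coefficient of variation is the standard deviation of the interspike intervals divided by their mean. Pauses add a long tail to the distribution, which usually raises the standard deviation proportionally more than the mean. As a rough illustration, a cell with 250 ms intervals and a CV of 0.30 would reach about 0.49 if 2% of its intervals became one-second pauses.

If the comparison came out wrong despite good neurobiotin fills, tyrosine hydroxylase staining and retrograde labelling, the step to revisit would be the recording itself. Those checks establish a cell's identity and projection but cannot show its anaesthetic state. Isoflurane can alter synaptic input and firing pattern, and the permitted range is twofold. To erase or reverse the difference, however, anaesthetic depth would have to differ consistently between the groups, by enough to offset the pauses. Here both groups are usually held at 1.2% and adjusted to the same breathing criterion, and nothing about the site of a tracer injection a week earlier should change the dose required. Occasional adjustments are therefore much more likely to add scatter than bias, which the concentration noted for each cell could confirm.

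Tracer toxicity could also escape the staining checks, since a damaged neuron may still express tyrosine hydroxylase. However, 0.002% Fluorogold is roughly a thousandth of conventional tracing concentrations, and both groups have the same exposure period. A disturbance large and selective enough to overturn the comparison is unlikely.

The neurons projecting to lateral striatum should therefore have the higher average CV, provided firing between pauses is broadly similar, with some overlap between individual cells. Ten minutes at a few spikes per second supplies roughly a couple of thousand intervals per cell, enough to capture recurring pauses, and the plan can stand as described.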